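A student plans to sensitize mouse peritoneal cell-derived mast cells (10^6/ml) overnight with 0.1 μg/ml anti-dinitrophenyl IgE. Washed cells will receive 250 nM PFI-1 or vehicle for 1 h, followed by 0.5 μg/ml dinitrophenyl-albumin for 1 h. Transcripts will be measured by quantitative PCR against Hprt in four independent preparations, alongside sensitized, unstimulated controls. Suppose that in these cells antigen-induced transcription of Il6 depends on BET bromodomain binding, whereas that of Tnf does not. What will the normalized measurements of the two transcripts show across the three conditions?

The dose stands out, because 250 nM is close to PFI-1's biochemical IC50 for BET bromodomains, and inhibition in cells usually takes more. Occupancy will probably be incomplete. That limits the size of the effect without changing which transcript responds, and an hour is ample for this permeable compound to enter. Hprt mRNA is long-lived enough to remain a steady reference over two hours.

Sensitized, unstimulated cells will give low baseline values for both transcripts. In vehicle-treated cells, antigen will cross-link IgE-bound FcεRI and raise both Il6 and Tnf well above baseline within the hour. With PFI-1 and antigen, Il6 induction should be blunted, because the drug competes with acetylated chromatin for the bromodomains that this gene needs. Tnf will rise about as much as it does with vehicle.

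Across the four preparations, the expected Il6 ranking is therefore antigen plus vehicle highest, antigen plus PFI-1 lower but probably still induced, and unstimulated lowest. For Tnf, the two stimulated groups will be similar, and both will exceed the unstimulated control.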